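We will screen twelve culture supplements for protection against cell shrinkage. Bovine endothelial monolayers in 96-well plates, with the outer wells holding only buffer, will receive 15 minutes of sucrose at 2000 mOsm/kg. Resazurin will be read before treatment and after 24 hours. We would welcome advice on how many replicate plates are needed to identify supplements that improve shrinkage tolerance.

Edge evaporation is largely dealt with by keeping cells out of the outer wells.

What affects your replicate count more is that a single substance stands in for a physical stress. Whatever else that substance does is present in every replicate, so repetition cannot average it away. Here some of the loss attributed to shrinkage could be peculiar to sucrose. You would underrate the cells' tolerance, and a winning supplement might merely counter the sugar.

Sucrose can be harsher on endothelial monolayers than NaCl at the same nominal osmolality. The reason is unsettled and findings differ between laboratories, so test your cells before sizing the screen. Run both solutes side by side in one buffer, from 500 to 4000 mOsm/kg in steps of 500, checking the solutions by osmometry. Take as tolerated only the range that both curves support. Then choose a challenge above it that causes partial loss with each, estimate replicate numbers from the pilot's scatter, and budget for confirming every hit in both solutes.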